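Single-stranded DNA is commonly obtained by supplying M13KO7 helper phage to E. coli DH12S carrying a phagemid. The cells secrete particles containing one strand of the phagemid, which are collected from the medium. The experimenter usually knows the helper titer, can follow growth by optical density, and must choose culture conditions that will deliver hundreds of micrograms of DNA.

The chief determinant of yield is the size of the population infected when helper is added. Although it seems reasonable to let a few infected cells multiply, their descendants are unreliable producers. Infection at OD600 0.05–0.1 gives several-fold less DNA than infection near 0.6, where yield plateaus, and diluting an infected culture may reduce the product below detection.

Cultures are therefore infected at their final volume. Grow 200 mL in selective 2xYT in a 2 L baffled flask at 37 °C to OD600 0.6. Calculate the helper dose from the multiplicity of infection (MOI):

pfu = MOI × OD600 × 8 × 10⁸ × volume in mL

An MOI of 3–5 reaches nearly every cell, so higher doses bring no improvement. Follow 30 minutes of static incubation with 90 minutes of agitation, then shake overnight with 75 µg/mL kanamycin. Larger preparations require additional flasks.

These effects are not seen in every laboratory, and phage display strains are routinely diluted successfully. Before scaling up, vary density and dilution at a fixed MOI, and compare protease-digested particles from equal volumes by electrophoresis.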